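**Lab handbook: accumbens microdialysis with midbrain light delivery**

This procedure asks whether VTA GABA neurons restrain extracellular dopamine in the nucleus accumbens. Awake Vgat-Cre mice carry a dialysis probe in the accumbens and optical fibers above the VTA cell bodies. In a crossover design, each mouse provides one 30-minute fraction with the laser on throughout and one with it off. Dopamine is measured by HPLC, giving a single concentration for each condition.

1. **Build the cohort with eNpHR3.0.** It can keep these neurons suppressed for the half hour needed to fill a vial. The usual argument for eArch3.0 is its photocurrent size, but its inhibition here can wear off within a minute. Nearly all the sample would then be collected under weak inhibition, diluting any dopamine change. The comparison is thinly supported and not all labs find the same, so complete steps 4 to 6 before collecting samples.

2. **Deliver about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 into each side of the VTA.** Leave four weeks or more for expression to develop.

3. **Set continuous 532 or 561 nm light to about 10 mW, using 200 µm, 0.22 NA fibers.** Run fluorophore-only mice on the same schedule, since a crossover alone does not control for heating. Any lower power needs its own persistence check.

4. **Find responsive cells in optrode pilot mice.** Apply one-second pulses with ten-second gaps, and accept decreases larger than 95% of those produced by shuffling lit and dark bins. Passing does not show how long inhibition lasts.

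5. **Record spikes for the length of a whole fraction.** Remaining activity is 100 × firing in light / firing without light. Resolve the first minute in seconds and later time in minutes. Keep the chamber, tether and handling the same, because stress alters these cells' activity. Dialysate cannot replace this recording, as each vial averages away the time course.

6. **Confirm that suppression holds.** Apply a one-sample test against 100% to every bin, dividing alpha by the number of bins. The final minutes should be roughly as suppressed as the first, although firing need not reach zero. A return toward 100% signals escape.

7. **Follow firing after the laser stops.** Chloride loading and rebound could contaminate the next fraction, so wait for baseline to return. Validate longer collections or terminal illumination separately.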